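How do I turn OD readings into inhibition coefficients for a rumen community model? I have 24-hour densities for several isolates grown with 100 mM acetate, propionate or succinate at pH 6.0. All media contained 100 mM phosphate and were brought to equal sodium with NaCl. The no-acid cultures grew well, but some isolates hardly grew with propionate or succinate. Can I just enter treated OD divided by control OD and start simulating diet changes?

First find out whether those ratios survive a change of buffer. Strong phosphate can make an acid look far more inhibitory, or make a stimulatory one look harmful, while no-acid cultures look healthy. Your coefficients could have the wrong size or direction, and every simulation would inherit the error.

Equal sodium doesn't protect you. Ionic strength, one candidate explanation, is ½Σcz², with c the molarity and z the charge of each ion. Doubly charged succinate therefore contributes disproportionately, and your NaCl added further ions elsewhere.

For each isolate, repeat all acids and the control at 0, 10, 50 and 100 mM phosphate, in biological triplicate with blanks. Move the NaCl into separate controls matched to each acid's ionic strength, and log starting and ending pH. Compute your ratios within each phosphate level, and fit OD against acid, phosphate and their interaction.

Take coefficients from the lowest level that holds pH within about 0.3 units, if nearby levels give similar answers. Where they don't, inspect pH drift and simulate with each set. This behavior is documented only narrowly, so some or all of your isolates may be unaffected.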